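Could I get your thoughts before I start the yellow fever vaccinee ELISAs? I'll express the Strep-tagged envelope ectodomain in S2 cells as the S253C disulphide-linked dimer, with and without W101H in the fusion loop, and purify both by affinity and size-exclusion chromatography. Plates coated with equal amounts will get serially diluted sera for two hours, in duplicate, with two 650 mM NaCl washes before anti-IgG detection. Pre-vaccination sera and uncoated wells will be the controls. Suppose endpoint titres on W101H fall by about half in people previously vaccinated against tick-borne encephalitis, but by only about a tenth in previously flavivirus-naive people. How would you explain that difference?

I start with what the substitutions do besides their intended jobs. W101 is a key contact for broadly cross-reactive fusion-loop antibodies, but it also packs against the partner subunit, so changing it could disturb dimer epitopes or folding. Could that explain the loss? S253C is in both proteins, and size exclusion should remove aggregates, although it cannot prove native folding. The stronger evidence is that sera from previously naive vaccinees, which largely recognise conformational epitopes, keep about 90% of their titre. Damage extensive enough to halve binding should hit them too. A local effect on neighbouring epitopes remains possible, but wholesale misfolding is unlikely.

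Next I wonder whether the disulphide hides the fusion loop, or whether the plastic exposes it. A single central tether still lets the subunits breathe, so the loop should be accessible, and adsorption may expose it further. That could change the measured share of fusion-loop binding, but both groups meet the same antigens. A large difference in coating between wild-type loop and mutant would also show up in the naive group.

Then I consider the 650 mM NaCl washes, which may strip weak or strongly electrostatic binding. They could shift absolute titres, but they are much milder than a chaotropic wash and are unlikely to create this group difference. The tag and insect-cell production are shared by both antigens, so any binding to those would tend to dilute the drop.

I would explain the result as immune imprinting. Tick-borne encephalitis vaccination primed memory B cells against the conserved fusion loop, and yellow fever vaccination recalled them, so roughly half of the measured binding depends on W101. Previously naive people mainly target other, more yellow-fever-specific sites. Your pre-vaccination sera will show how much was already present and how much was boosted. These proportions describe binding and do not by themselves imply poorer neutralisation or protection.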